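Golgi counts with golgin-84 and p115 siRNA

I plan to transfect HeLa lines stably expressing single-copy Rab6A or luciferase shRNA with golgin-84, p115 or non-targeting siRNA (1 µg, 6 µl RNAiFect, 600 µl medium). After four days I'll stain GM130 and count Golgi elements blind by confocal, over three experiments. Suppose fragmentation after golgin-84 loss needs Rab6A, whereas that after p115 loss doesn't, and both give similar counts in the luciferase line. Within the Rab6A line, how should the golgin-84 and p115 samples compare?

Let's start with the luciferase line, where Rab6A is present. Both siRNAs break the ribbon into similar numbers of elements, giving us a common starting point. Now we lower Rab6A. Fragmentation after golgin-84 loss needs it, so that route is suppressed. Fragmentation after p115 loss does not, so that route continues.

We should ask whether a single shRNA copy removes enough Rab6A. Residual protein could sustain some fragmentation, but to erase the difference it would have to support essentially the full response. Stable single-copy hairpins can give substantial knockdown, so partial suppression is more plausible than none. Blots for Rab6A and both siRNA targets would confirm the depletions.

We might also worry about counting with GM130, since it binds p115. If p115 loss removed GM130 from membranes, we could miss fragments. However, GM130 is anchored through GRASP65 and does not need p115 to stay there. The similar counts in the luciferase line also show that we can see the fragments produced by either treatment.

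Within the Rab6A line, we therefore expect clearly fewer Golgi elements per cell with golgin-84 siRNA than with p115 siRNA. The golgin-84 cells should have a relatively compact ribbon, with counts near those of the same line given non-targeting siRNA, or somewhat higher if suppression is incomplete. The p115 cells should remain fragmented, with counts broadly like those after p115 depletion in the luciferase line.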